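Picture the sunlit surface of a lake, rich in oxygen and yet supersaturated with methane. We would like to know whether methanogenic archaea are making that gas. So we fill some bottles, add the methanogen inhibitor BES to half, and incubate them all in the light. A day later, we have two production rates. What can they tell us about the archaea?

Alone, they tell us only the net effect of BES. In water like this, the inhibitor can itself raise methane production, sometimes many-fold, even without detectable methanogen activity. Subtracting the rates gives you what BES blocked minus what it stimulated. Those could cancel, so matching rates cannot exclude methanogens, even if the inhibitor worked perfectly. You must look for the organisms directly. Measure transcripts of their marker gene, mcrA, at the start and end, especially in untreated bottles. Absence in a sufficiently sensitive assay supports a minor role. Expression together with a drop under BES supports a contribution of undetermined size.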